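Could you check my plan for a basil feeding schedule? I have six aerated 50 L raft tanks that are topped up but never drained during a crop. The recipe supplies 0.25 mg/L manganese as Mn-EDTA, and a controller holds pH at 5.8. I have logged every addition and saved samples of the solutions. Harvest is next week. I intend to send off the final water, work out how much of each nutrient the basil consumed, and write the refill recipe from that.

Send the plants for analysis too. Your calculation should work for most elements, but it could overstate manganese uptake twofold or more. Anywhere from none to over half of the Mn leaving a solution may be absent from the crop, and large gaps occur even with chelate, pH 5.8 and other nutrients in balance. The cause is unconfirmed, so your basil needs its own budget.

1. Analyze your saved fresh solutions. For each tank, total concentration times volume for the starting fill, top-ups and pH-control additions.
2. At harvest, measure the remaining volume and its concentrations.
3. Separate young leaves, mature leaves, stems and roots, then dry, weigh and analyze each. Mature leaves can be several times richer in Mn than shoot tips. Do not assume that roots hold whatever the shoots lack.
4. Calculate uptake by summing dry mass (kg) times concentration (mg/kg) across tissues. This is the figure to rely on.
5. Calculate recovery as (uptake + final concentration × final volume) / total input. Do this for several elements and repeat it on later crops.
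6. If most elements recover 90 to 110% and Mn falls short, report the difference as unaccounted for. An acid rinse of the tank surfaces may help locate it. If everything deviates together, check volumes and drying. If one element exceeds 110%, look for excess in the fresh solution.
7. Set each refill concentration (mg/L) to the target whole-plant concentration (mg/g) times dry mass produced per liter transpired. Greenhouse lettuce at ambient carbon dioxide gives about 3 g/L, but measure this for basil.

Cut back elements that build up across crops. Increase Mn only if the tissue shows a need, since plants can have enough even when none is detectable in the final water. If tissue analysis proves impossible, report Mn depletion as an upper bound on uptake, with no fixed discount.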